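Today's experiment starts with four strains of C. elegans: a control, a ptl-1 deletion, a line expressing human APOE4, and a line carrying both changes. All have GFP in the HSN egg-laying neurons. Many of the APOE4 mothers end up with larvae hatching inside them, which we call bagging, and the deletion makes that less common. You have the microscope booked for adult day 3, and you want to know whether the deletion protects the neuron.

Follow the axon from soma to vulva in FUdR-sterilized animals, since internal larvae may distort it. Count the fraction with extra right-angle turns, diagonal stretches or hooks. These resemble guidance errors, but they accumulate during adulthood, and the deletion partly suppresses them. Don't trust the soma, which the deletion alone makes look larger and dimmer.

Tally blebbing, beading and loss separately, because they appear inconsistently, and confirm loss without GFP. The evidence comes from one laboratory, so check that both scores rank your strains as bagging does in unsterilized siblings.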